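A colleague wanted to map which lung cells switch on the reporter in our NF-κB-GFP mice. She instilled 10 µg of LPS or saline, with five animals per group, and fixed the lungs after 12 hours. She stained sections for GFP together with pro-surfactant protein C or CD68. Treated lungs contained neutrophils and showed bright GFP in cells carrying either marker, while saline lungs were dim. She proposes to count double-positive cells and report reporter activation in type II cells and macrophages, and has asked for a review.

Her approach is sound. Reporter staining becomes unreliable when a mild sterile stimulus, such as endotoxin-free carbon, inflames the lung without producing visible GFP. Responders then have to be identified by qPCR of purified populations. Her stimulus is LPS, which activates the reporter strongly, and her conclusion rests on cells that actually stain. She can go ahead with the counts as follows.

1. Check sections without primary antibody and, if available, stained tissue from a mouse lacking the reporter. Lung macrophages are autofluorescent, so their background needs to be known. Use single-stained sections to check for bleed-through between channels.
2. Image both groups with identical settings, avoiding saturation. Choose fields systematically across the lobes without looking at the GFP channel, since instilled liquid spreads unevenly.
3. Set a GFP threshold for each cell type from the background controls, and keep it fixed. Code the images so that the scorer is not told the treatment.
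4. Identify nucleated cells by their lineage marker first, and then score GFP within each cell. Use optical sections where a macrophage lies against the epithelium, so that signal is assigned to the right cell.
5. For each mouse and marker, calculate the percentage positive as 100 times the number of double-positive cells divided by the number of marker-positive cells.
6. Compare LPS with saline using the mouse as the replicate. Show all five values per group, with the difference and its confidence interval.

If the counts bear out what she sees, she can report that LPS activates the reporter in both populations by 12 hours. GFP persists after it is made, so the images do not establish which population responded first. Her question does not require that, and the sections already in hand are enough to answer it.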